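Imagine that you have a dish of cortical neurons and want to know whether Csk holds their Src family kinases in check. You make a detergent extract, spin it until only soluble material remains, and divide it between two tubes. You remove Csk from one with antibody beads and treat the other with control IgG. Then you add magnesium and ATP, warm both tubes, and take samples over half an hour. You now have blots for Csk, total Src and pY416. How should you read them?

Some of you will remember that a plain pY416 blot can miss the effect of losing Csk. That happens in living neurons, where adaptors bring Csk to the plasma membrane and a good deal of Fyn lies elsewhere, near the nucleus. Knock down Csk there, and the local response is probably diluted by kinase that was hardly under its control. You would then label the cell surface with biotin and examine the kinase that comes down on streptavidin.

But look at when we took the Csk away. We had already dissolved the cells. Our reaction ran in a mixed solution, with no perinuclear compartment to keep some of the kinase apart. Any aliquot represents the entire tube.

So read these blots in the ordinary way. Confirm that Csk was removed and that the beads left comparable Src behind. Divide unsaturated pY416 by total Src, plot it against time, and repeat with independent extracts. If the depleted tube climbs higher, that supports restraint by Csk in the extract.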